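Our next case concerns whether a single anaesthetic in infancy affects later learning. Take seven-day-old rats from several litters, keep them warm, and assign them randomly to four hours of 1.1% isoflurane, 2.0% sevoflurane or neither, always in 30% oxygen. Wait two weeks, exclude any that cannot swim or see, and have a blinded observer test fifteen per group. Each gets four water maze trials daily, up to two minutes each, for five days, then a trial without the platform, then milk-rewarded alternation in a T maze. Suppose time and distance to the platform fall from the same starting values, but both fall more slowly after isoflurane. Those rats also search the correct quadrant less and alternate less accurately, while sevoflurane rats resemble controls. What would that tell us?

If you concluded that isoflurane impaired memory and turned out to be wrong, the likeliest gap would be between being able to do a task and performing it normally. Your screen removes rats that cannot swim or see, but a sluggish or anxious rat would pass, and blinding would not help.

Slow swimming would lengthen the time to the platform, but would not by itself lengthen the route. Your isoflurane rats also travel farther, and they start level with controls, with the gap appearing only as experience accumulates. A movement problem large enough to produce that gap should usually show from the outset, and would not readily explain wrong choices in a T maze.

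Anxiety is a somewhat better candidate, because a rat that keeps hugging the wall could start normally, improve slowly and search poorly in the probe trial. However, it would also have to reduce choice accuracy on dry land, for a milk reward, where reluctance would mainly appear as hesitation or unfinished trials. You can check wall time and speed in the existing swims, along with T maze omissions, but an anxiety effect that spares initial performance and mimics memory loss in both tasks is much less likely than a memory deficit.

I would therefore take the result as evidence that four hours of 1.1% isoflurane at seven days impairs spatial learning and memory in juvenile rats. The training and probe results point to poorer acquisition and memory of the platform's location, and the alternation result to poorer spatial working memory. Sevoflurane at 2.0% produced no detectable impairment under the same conditions. That conclusion applies to these doses and this age, and does not establish the cellular mechanism, persistence into adulthood or what happens in children.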